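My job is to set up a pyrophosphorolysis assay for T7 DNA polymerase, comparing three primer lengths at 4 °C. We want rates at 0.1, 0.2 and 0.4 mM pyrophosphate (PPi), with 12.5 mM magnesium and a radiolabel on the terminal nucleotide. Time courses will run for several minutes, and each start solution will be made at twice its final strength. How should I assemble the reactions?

I have a substrate that can both precipitate with its cofactor and tie it up. Either problem requires enough substrate. Above roughly 5 mM PPi, I'd have to introduce magnesium at the last instant and finish within the 30 seconds or so before solid forms.

My strongest start solution holds just 0.8 mM PPi, well below that limit. Magnesium also exceeds PPi about thirtyfold, so its free concentration will hardly vary across the series. There is no precipitation to outrun and no depletion to correct.

I'll make ordinary start solutions containing PPi, magnesium and unlabelled terminal dNTP (20 µM final), mix each with an equal volume of enzyme–DNA, and sample for as long as the curves require.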